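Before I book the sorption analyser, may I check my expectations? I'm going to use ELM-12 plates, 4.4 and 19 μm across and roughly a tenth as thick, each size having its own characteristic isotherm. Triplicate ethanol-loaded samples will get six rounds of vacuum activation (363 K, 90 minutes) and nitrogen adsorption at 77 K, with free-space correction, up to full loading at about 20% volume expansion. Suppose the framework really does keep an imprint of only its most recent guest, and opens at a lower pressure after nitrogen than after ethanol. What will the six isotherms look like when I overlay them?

For each size, you should see two curves: the first isotherm on its own, opening at a higher pressure, and isotherms two to six lying essentially on top of one another, opening at a lower pressure.

I get there by asking what the framework last held before each run. Going into run one it was ethanol, and on your assumption activation removes the molecules but leaves their imprint. That run then fills the framework with nitrogen and overwrites it. Run two therefore starts from the nitrogen imprint, and so does every run afterwards. Since only the latest guest counts, nothing accumulates, and you get a single shift with no further drift. The difference should be mainly in the position of the opening step, with much the same uptake at full loading.

I did wonder whether six rounds of heating, cooling and 20% swelling might break the plates, since size affects the isotherm. To matter, that would have to change the dimensions of a large share of the sample by mass, and a few chipped edges wouldn't do it. But your plates are only about 0.4 and 2 μm thick, so thermal gradients across them will be negligible. ELM-12 is also a layered framework that expands largely by moving its layers apart, which a thin, loose plate can accommodate with little constraint. The samples are ethanol-loaded to begin with, so the first nitrogen run isn't even their first time holding a guest. I wouldn't expect enough breakage to alter the pattern, and ongoing damage would show itself as creeping or broadening steps across runs two to six.

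Overlay the 4.4 and 19 μm samples separately, because their step pressures and the size of the shift needn't match. In each set of triplicates, expect one distinct first run followed by five that coincide. I'd go ahead and book it.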